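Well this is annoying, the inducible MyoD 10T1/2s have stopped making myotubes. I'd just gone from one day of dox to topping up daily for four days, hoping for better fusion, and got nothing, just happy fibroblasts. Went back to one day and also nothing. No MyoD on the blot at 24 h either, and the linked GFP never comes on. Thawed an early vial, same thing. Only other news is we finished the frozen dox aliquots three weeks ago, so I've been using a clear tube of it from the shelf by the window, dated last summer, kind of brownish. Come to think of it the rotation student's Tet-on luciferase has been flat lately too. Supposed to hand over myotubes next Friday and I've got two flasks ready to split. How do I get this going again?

Your dox has almost certainly gone off. It degrades in light and at room temperature, and the brown colour, failed early vial and flat luciferase all fit. Discard it and make fresh doxycycline hyclate at 1 to 10 mg/mL in water, filter it, and freeze foil-wrapped aliquots at minus 20 °C. If you have no powder, borrow a working aliquot today.

Split both flasks now into your handover plates, a small test plate and a reserve flask. Tomorrow, give the test wells fresh dox at your usual dose (typically 1 µg/mL) or none. GFP by 24 hours confirms the fix.

Induce the handover plates as soon as they are nearly confluent, without waiting for the test if time is tight. Use your original one-day protocol, since you know it works, then your usual differentiation medium, typically DMEM with 2% horse serum. Allow three to five days for fusion, so start by the weekend before the handover. Try four-day dosing in spare wells, as it hasn't had a fair test.

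Give the student some fresh dox too. If their luciferase returns but your GFP doesn't, induce the early vial. If both stay flat, try another lab's dox.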